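It is easy to declare a mutant mouse beyond rescue when the implantation signal LIF fails on the normal day. Yet a uterus with deficient glands and a sluggish progesterone response can become receptive a day late, and then the same dose works.

Toxoplasma parasites with defective mitochondrial DNA repair can likewise seem killed by atovaquone after a week, although survivors make visible holes in the host cell layer by day twelve. Each impaired system is misjudged by a healthy one's clock.

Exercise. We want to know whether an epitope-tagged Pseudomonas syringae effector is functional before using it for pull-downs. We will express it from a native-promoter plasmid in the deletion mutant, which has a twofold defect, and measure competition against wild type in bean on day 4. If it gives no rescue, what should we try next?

Solution. Here too, an altered system gets one early chance, so slowness would pass for inactivity. Day 4 corresponds to the premature dose or the week-old culture, and we might blame a harmless tag. As with the parasites, it is the scoring that should wait.

Even untagged effectors supplied on plasmids can fail to rescue at day 4 yet appear fully effective at day 14, though examples are few. Before moving the tag, compete tagged, untagged and uncomplemented strains separately against wild type. Harvest on days 4, 7 and 14, with the last as primary. Suspect the tag if, late in the plateau, the untagged version rescues and the tagged one does not.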